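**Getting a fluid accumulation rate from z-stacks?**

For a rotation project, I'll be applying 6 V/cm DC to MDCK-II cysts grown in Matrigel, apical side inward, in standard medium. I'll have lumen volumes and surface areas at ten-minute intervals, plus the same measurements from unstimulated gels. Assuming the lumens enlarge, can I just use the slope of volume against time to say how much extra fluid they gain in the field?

Yes, the slope gives you the net rate of fluid accumulation. With this cell line, the interpretive trouble arises in domes attached to a monolayer. Under a field those lose volume while the sheet migrates, yet gain it where PI3K inhibition stalls the sheet. Since you're growing cysts in Matrigel, the usual measurement applies. They inflate in a field without an inhibitor, and 6 V/cm is within the range where swelling appears within hours.

For each cyst, fit a line to volume against time over the roughly linear part of the response. To compare cysts of different sizes, divide that slope by the mean lumen surface area over the same window:

J = (dV/dt)/A.

With volume in µm³, area in µm² and time in hours, J comes out in µm per hour. Do the same for your unstimulated gels over a matching window, and subtract their mean from the stimulated mean. Report that difference as the field-induced net fluid gain per unit area.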